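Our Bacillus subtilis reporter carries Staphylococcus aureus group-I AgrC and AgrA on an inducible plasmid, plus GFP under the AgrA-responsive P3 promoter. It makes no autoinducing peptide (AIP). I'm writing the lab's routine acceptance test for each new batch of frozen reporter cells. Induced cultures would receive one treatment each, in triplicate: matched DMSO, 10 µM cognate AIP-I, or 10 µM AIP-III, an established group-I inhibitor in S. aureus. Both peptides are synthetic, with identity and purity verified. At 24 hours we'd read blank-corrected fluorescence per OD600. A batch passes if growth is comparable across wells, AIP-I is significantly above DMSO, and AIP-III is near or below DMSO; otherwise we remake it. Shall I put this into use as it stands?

The test should pass working cells and fail defective ones. Fluorescence per OD600 measures GFP accumulated from P3 over 24 hours. Matched DMSO accounts for solvent effects and basal expression, comparable growth limits normalisation artefacts, and verified peptides make contamination an unlikely explanation. An increase with AIP-I therefore shows that the signalling chain works.

The AIP-III criterion needs separate reasoning. These cells make no AIP, and each well receives only one treatment, so AIP-III has no agonist to compete with. A baseline reading would occur whether it bound and blocked AgrC or did nothing at all. It cannot demonstrate competitive inhibition.

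It might still serve as a specificity control, provided good cells are known to stay dark. That does not follow from inhibition in S. aureus. A peptide can inhibit by displacing AIP-I while weakly activating the receptor itself. Here AgrC sits in a different membrane, and both it and AgrA are expressed from an induced plasmid. Abundant signalling proteins, a probably saturating 10 µM dose and a day of GFP accumulation could turn slight activation into a substantial signal.

Whether this happens in this reporter is not established by the stated facts. If it does, it is a property of the system, so every healthy batch would fail and remaking the cells would never cure it. The AIP-III requirement thus risks repeated false rejection while adding little evidence that a frozen batch works.

The test should not be adopted as written. Remove AIP-III from the pass/fail rule, and accept batches on comparable growth and significant AIP-I induction over DMSO.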